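When you run endogenous reverse transcription in permeabilized murine leukemia virus (MLV), you might expect buffer, salt, magnesium, dNTPs and core-stabilizing inositol hexakisphosphate (IP6) to be enough. Ribonucleotides (rNTPs) seem dispensable because they are not substrates for DNA synthesis. Yet efficient synthesis also needs millimolar rNTPs. Without them, DNA yield falls and long products of about 1.5 kb almost disappear.

This holds for melittin-permeabilized Moloney MLV from 293T cells, with 3.3 mM MgCl2 and 46–80 µM of each dNTP. Whether it holds at other magnesium or dNTP concentrations, or in other gammaretroviruses, isn't established. You can still omit rNTPs when assaying released reverse transcriptase on an added template such as MS2 RNA.

For the endogenous reaction, include 6.7 mM ATP, 1.75 mM GTP, 0.7 mM UTP and 0.18 mM CTP alongside IP6 and dNTPs. Diluting this mixture fivefold or leaving out its ATP sharply lowers yield. For a simpler recipe, replace the mixture with either ATP or CTP at 6.7 mM, which gives full activity. GTP and UTP do not substitute at that concentration.

Keep IP6 at 40–80 µM, and judge it by DNA yield rather than core recovery. Above 160 µM, IP6 preserves more cores but strongly inhibits synthesis in reactions containing rNTPs. Extra IP6 does not replace rNTPs either. In their absence, raising IP6 about tenfold gives some synthesis, but far less than the complete reaction.

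Stabilizing the core is therefore useful but not sufficient. All four rNTPs stabilize cores, including GTP and UTP, so the likely reason ATP and CTP help is an effect other than stabilization, although the mechanism isn't established. Nucleotides also bind magnesium, but the failure of equimolar GTP and UTP argues against that being the whole explanation. Adding ATP works in this buffer whatever the cause.

If your virus or buffer differs, hold IP6 at 40 µM and compare qPCR yield in three reactions: one without rNTPs, one with 6.7 mM pH-matched ATP, and one without rNTPs at reduced MgCl2. Measure background DNA in a control lacking dNTPs. If yield is well above background and already as high without rNTPs, omit them. If lowering magnesium helps as much as adding ATP, optimize magnesium. If only ATP helps, keep it at 6.7 mM.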